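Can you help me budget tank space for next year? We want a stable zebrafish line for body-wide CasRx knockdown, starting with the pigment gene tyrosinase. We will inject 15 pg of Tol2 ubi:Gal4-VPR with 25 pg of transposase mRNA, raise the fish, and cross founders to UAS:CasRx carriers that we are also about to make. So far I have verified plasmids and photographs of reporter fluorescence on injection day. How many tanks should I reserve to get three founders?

Hold the reservation, because this design will probably leave you nothing to raise. Integrated, ubiquitous Gal4-VPR at 15 pg kills essentially all embryos by day five. Larger batches would mainly yield rare survivors that probably express too little for knockdown.

1. Move to QF-VPR and QUAS:CasRx. With the same activator, QF's DNA-binding domain is far better tolerated.
2. Use a heat-shock promoter, starting with one hour at 37°C from day two. Even ubiquitous QF-VPR makes founders difficult to recover, and a surviving line may be too weak for CasRx.
3. Establish your own dose limit. Test 1, 3, 7.5 and 15 pg with transposase, using about 100 embryos each across three clutches. Include transposase-only and frameshifted-driver-plus-transposase controls, and score health and reporter signal through day five.
4. Then budget. If you assume one adult in ten transmits, three founders require about 30 adults, so house 50 at your facility's stocking density. Divide 50 by your rearing survival and your healthy, positive fraction to get the injection count.
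5. Before expanding any line, confirm brightness and tyrosinase knockdown in its offspring against heat-shocked controls.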